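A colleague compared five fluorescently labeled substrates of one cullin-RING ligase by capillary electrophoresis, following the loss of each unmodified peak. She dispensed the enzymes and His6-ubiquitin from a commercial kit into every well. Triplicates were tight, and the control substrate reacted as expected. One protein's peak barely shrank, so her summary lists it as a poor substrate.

That label is premature. His6 on ubiquitin can suppress one substrate's modification while sparing the control, and this happens in the reaction, whichever instrument reads it. She should rerun the slow protein and a fast one with equal concentrations of tagged and untagged ubiquitin, changing nothing else. If only the slow protein improves, she should rank all five again by initial ligase-dependent conversion rate using untagged ubiquitin. How often this happens is unknown, so keeping the kit's ubiquitin requires validating it for every substrate.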